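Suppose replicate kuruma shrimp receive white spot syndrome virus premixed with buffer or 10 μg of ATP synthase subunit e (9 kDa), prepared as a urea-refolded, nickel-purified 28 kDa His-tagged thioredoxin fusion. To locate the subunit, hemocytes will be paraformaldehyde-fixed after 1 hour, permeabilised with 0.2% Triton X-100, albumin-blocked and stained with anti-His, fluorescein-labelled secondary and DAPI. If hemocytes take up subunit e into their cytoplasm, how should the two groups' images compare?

The antibody recognises the His tag, and subunit e makes up only about a third of the protein being followed. The other 19 kDa is thioredoxin and linker, so it is reasonable to ask whether this larger partner could decide where the fluorescence ends up.

To change the expected picture, the tag would have to keep the protein out of the cells or send it to another compartment. Bacterial thioredoxin is a compact, soluble protein with no nuclear or organelle targeting signal, and adding it is unlikely to prevent uptake by cells as actively endocytic as hemocytes. A 28 kDa protein free in the cytosol is small enough to diffuse through nuclear pores, so some faint nuclear signal is possible, but nothing should concentrate it there. Given that hemocytes do take up subunit e, the attached tag should travel with it and report its position after one hour.

The two groups should therefore look clearly different. Hemocytes from shrimp given the fusion should show green fluorescence in the cytoplasm around their blue, DAPI-stained nuclei. The signal may be punctate where protein lies in vesicles, and its strength will probably vary between cells. Paraformaldehyde holds the protein in place, while Triton lets the antibodies reach it. In an optical section through the nucleus, green should lie within the cell body, whereas protein bound only to the surface would form a rim.

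Hemocytes from the buffer group should show blue nuclei with only faint green background at the same exposure, because neither the virus nor the buffer supplies a His-tagged protein. Saying that subunit e itself drives entry would be a further claim, needing a tag-only comparison. For the question posed, the expected result is green cytoplasm in the fusion group and essentially none in the buffer group.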